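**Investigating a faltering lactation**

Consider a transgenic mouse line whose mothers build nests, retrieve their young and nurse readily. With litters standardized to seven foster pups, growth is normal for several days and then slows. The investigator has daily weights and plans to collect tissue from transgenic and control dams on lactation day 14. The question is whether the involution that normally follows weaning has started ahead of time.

The answer depends heavily on which glands are collected. Convention favors inguinal #4, but the five pairs develop under different signals and can regress independently. Thoracic #3 may be deep into involution while markers in #4 remain normal. A negative #4 result therefore cannot exclude involution as the reason for slow growth.

After recording suckling and photographing all pairs, the investigator should weigh and analyze both #3 and #4 from every dam, without pooling them or discarding shrunken tissue. One side is fixed and the other frozen. Each position is assessed for alveolar abundance, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, and compared with the same position in controls. The dam is the replicate.

Involution is recognized by alveolar loss accompanied by rising pSTAT3 and cell death and falling pSTAT5. Suckling records help identify abandoned glands, while virgin and late-pregnant samples reveal failed development.

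Regional involution is sparsely documented, and only sampling both positions shows whether a given line has it. A single gland suffices when the question concerns that gland alone, as after a local transplant.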